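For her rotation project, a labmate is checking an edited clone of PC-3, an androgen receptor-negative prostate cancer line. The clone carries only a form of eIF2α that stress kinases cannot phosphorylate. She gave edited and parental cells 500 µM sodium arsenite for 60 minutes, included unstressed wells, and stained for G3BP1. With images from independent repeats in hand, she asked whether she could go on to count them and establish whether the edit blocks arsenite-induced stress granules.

Her design is sound, and she can start counting. This much arsenite would be a concern if she were asking whether a hormone receptor supports assembly while its pathway is inhibited. In receptor-positive prostate cells, enzalutamide allows granules to form at an otherwise ineffective dose of around 20 µM. Receptor knockdown slows that response only briefly, and doses beyond about 100 µM conceal the lag.

Her cells have no androgen receptor, so there is no such contribution to conceal, and enzalutamide would not be expected to sensitize them. She is testing for an outright block in the main signal through which arsenite triggers granules. A strong, standard challenge is appropriate for that purpose.

She should hide the sample labels, apply one size and intensity threshold to every image, and calculate the percentage of granule-positive cells for each repeat. Unstressed wells provide the baseline, and stressed parental wells show whether induction worked. If the clone stays at baseline while its parent responds, she can report that it fails to assemble granules under this treatment.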